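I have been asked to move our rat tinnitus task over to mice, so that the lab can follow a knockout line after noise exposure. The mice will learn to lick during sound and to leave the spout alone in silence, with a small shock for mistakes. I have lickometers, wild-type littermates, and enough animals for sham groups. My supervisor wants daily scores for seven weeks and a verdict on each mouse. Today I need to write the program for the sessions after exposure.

The usual choice would be a shock-free test program, to avoid training away the tinnitus, but that lets suppression decay until even shams exceed baseline. Worse, a genotype that loses the habit faster would look prone to tinnitus.

So I will use one program for final training and all testing, shams included. Each mouse keeps the lowest one-second current that interrupts its licking. I will spare the first two seconds of silence and punish no more than half of silent licks, allowing two shocks per preceding frequency band and ten per session at most. In rats, tinnitus-like licking can outlast such light punishment.

I will count licks per silent trial by preceding band, discarding lickless runs that begin during sound. The upper limit of four stable baseline sessions sets the cutoff, and a positive mouse must consistently exceed it in some band through weeks five to seven.

I cannot assume that rat currents or cutoffs transfer. I will first pilot shams of both genotypes for stability, then check hearing and sound-trial licking. Any apparent recovery might still be relearning.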